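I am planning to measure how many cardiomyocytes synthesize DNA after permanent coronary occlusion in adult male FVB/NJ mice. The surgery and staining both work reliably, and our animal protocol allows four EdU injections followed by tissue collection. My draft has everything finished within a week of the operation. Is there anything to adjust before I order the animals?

Yes, dose later. Inject 200 µg intraperitoneally once daily on days 12–15, then harvest on day 17. EdU catches only replication occurring soon after injection, and these cardiomyocytes are most active about two weeks after occlusion. Your draft would capture roughly a tenth of that signal at best, which could look like no response. Plan to score thousands of cardiomyocyte nuclei, since even peak labeling is only around 0.5% at the border and 2% within the infarct. The window is not firmly established, but staggered cohorts can confirm it locally.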